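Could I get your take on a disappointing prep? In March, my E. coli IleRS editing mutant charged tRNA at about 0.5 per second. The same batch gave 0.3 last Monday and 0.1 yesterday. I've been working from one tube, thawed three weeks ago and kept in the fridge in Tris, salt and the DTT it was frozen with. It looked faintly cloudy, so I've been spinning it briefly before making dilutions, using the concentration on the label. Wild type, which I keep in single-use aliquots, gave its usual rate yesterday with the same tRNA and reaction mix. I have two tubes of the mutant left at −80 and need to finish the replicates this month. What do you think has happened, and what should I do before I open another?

Most likely the mutant has been aggregating in the fridge. The cloudiness is probably precipitated protein, so each spin leaves less in solution than the label says, and your calculated rate falls. The DTT will also have largely oxidised in three weeks, so some of the soluble enzyme may be inactive. Your wild-type control clears the tRNA and reaction mix, and the frozen tubes are probably fine.

Before opening one, spin the old tube hard for ten minutes in the cold and measure the supernatant by Bradford, with wild type for comparison, since oxidised DTT and scattering can inflate A280. If only about a fifth of the labelled concentration remains, protein loss explains yesterday's rate. If much more remains, give a sample 5 mM fresh DTT for 30 minutes and reassay, as recovery would point to oxidation. Run a gel too, to check for proteolysis. Whatever you find, retire that tube and repeat the measurements that relied on its label concentration.

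Have chilled tubes and fresh buffer ready, then thaw one stock quickly, put it on ice, spin it and measure the concentration. Keep it concentrated, add fresh DTT to 1 to 2 mM and glycerol to about 10% if it has none, and snap-freeze single-use aliquots for storage at −80. Make dilutions on the day in buffer containing 0.1 mg/mL BSA.

Assay some before refreezing and one aliquot afterwards, alongside wild type and ideally with an active-site titration. If both give about 0.5 per second, carry on with the replicates. If refreezing hurts it, keep the last tube at −20 in 50% glycerol once thawed, or use it over a day or two on ice. If it is already slow on first thawing, start a new prep straight away to protect your deadline.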